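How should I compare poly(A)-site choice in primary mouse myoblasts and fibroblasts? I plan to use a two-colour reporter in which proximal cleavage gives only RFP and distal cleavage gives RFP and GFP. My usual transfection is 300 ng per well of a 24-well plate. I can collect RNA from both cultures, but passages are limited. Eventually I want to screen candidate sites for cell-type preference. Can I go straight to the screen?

A reporter can respond properly within each cell type and still understate the difference between them. This happens in the human cancer lines HepG2 and HeLa: transient transfection gives a modest gap, while piggyBac integration gives a clear one in the direction of endogenous genes. Primary mouse cells are a long way from those lines, so treat this as a risk to check before spending passages on stable pools.

First measure endogenous proximal and distal isoform ratios in both cultures by RT-qPCR or 3′-end sequencing. Then transfect your reporter, and a control lacking the proximal site, at 300 ng and at 30 ng per well. Measure log2(RFP/GFP) in live cells positive for both colours, reading each cell type against its own control. Higher values mean more proximal usage.

Run the screen at a dose that clearly separates the cultures the way their RNA does. A faint trend is not enough. If neither dose qualifies, try piggyBac integration, and if that also fails, base the comparison on endogenous RNA.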